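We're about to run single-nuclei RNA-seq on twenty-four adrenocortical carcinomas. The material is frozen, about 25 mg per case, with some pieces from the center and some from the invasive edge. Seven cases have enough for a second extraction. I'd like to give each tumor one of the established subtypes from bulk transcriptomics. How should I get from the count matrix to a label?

The delicate step is choosing what represents a whole specimen once you have only a selection of its parts. Sampling and extraction both favor some parts over others, so adding everything can produce a mixture that the original never contained.

In tumors of the adrenal medulla, including normal nuclei can move a profile out of its proper subtype, probably through such distortion. Your edge pieces could similarly be classified by their fat, fibrous tissue or residual cortex. I can only suspect this for cortical carcinoma, particularly as other groups have had mixed results.

I would make neoplastic-only profiles your default, despite the bulk reference. Combine markers with inferred copy number, which helps separate carcinoma from normal cortex, and sum those nuclei's raw counts per tumor. Build an all-nuclei set too. Quantile-normalize each set to the reference's log-scale distribution, correct platform offsets while preserving genotype differences, and project into the fixed reference using its subtype-defining genes. Take labels from neighboring samples.

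Use your seven spare portions for bulk RNA-seq and check which set better reproduces their labels, watching especially any subtype that leans on immune genes. Unless those pairs argue otherwise, report the neoplastic-only call.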